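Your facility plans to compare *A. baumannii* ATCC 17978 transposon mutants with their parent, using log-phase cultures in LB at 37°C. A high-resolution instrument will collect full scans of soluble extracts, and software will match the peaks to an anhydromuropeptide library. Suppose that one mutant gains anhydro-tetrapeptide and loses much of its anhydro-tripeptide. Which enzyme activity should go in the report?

**Possible causes.** The usual suspect is the cytoplasmic L,D-carboxypeptidase ElsL, whose loss leaves imported fragments untrimmed. Losing the periplasmic L,D-transpeptidase LdtAb also produces this shift, presumably because a wall lacking tripeptide stems sheds fragments of similar makeup. A library limited to anhydromuropeptides omits the compound that best separates the two.

**What to do**

1. Reopen the mutant and parent scans and search for UDP-MurNAc-tetrapeptide. This matters most, because it is abundant without ElsL and undetectable in both wild type and a mutant lacking only LdtAb.
2. Search the same files for UDP-MurNAc-pentapeptide as a detection control. Expect it to fall without ElsL. If neither precursor appears, fix the extraction or acquisition before interpreting an absence.
3. If the tetrapeptide precursor accumulates, delete the permease gene *ampG* in the mutant and compare it with an *ampG* single deletion. Once import is blocked, ElsL loss no longer alters anhydro-tetrapeptide in cells or supernatant, and the tetrapeptide precursor drops below the pentapeptide. Do not use this test alone to separate the causes, since it is unknown whether a transpeptidase mutant's shift survives the block.
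4. For that same candidate, assay the purified protein for carboxypeptidase activity.
5. If the tetrapeptide precursor is absent, purify sacculi from overnight mutant and parent cultures, digest them with muramidase and compare the profiles. Walls without LdtAb lack 3-3 cross-links and tripeptide stems. Walls without ElsL have more of both and less total cross-linking, although that does not itself prove a carboxypeptidase.
6. Support the wall profile with fluorescent D-amino acid labeling. Of the two mutants, only the one without LdtAb loses side-wall signal.

**What to report.** Report a carboxypeptidase when the precursor accumulates and the follow-up tests agree. Report lost transpeptidase activity when the precursor is absent and the wall and labeling agree. Otherwise, leave the reaction unassigned.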